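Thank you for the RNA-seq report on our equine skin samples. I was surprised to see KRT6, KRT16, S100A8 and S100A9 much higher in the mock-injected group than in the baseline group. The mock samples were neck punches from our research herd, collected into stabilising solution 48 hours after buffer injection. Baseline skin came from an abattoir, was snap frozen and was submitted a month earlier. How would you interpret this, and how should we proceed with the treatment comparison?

Your mock samples most likely show a wound response to the injection or site preparation. KRT6, KRT16, S100A8 and S100A9 are classic markers of activated keratinocytes, and neutrophils can add to the S100 signal. Were the sites shaved and scrubbed? That can leave normal-looking horse skin microscopically ulcerated days later. However, baseline also differs in animals, preservation and submission batch, and batch correction cannot separate these from the injury.

- Compare treatment directly with mock, provided they were prepared, collected and processed alike, and include horse in the model if sites are paired.
- Keep the abattoir samples out of that model, using them only descriptively.
- Interpret these four genes cautiously, since injury could mask a modest treatment effect.

To confirm the cause, run qPCR and H&E on untouched, prepared-only and buffer-injected neck punches from each of three or four herd horses, collected at 48 hours and processed together. If preparation is responsible, try gentle clipping next time.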